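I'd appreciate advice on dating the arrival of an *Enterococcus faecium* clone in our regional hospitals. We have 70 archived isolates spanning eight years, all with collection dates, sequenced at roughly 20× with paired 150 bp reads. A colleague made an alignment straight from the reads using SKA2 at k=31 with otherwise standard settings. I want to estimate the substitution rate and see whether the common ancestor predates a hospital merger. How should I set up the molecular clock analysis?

Rebuild the alignment first, because it may lack most of the substitutions your clock needs. SKA2's default minimum k-mer count of 5 removes real sequence at 20×. Your k-mer coverage is at most 20 × (150−31+1)/150 = 16, and any k-mer containing a base below Q20 is also rejected. A site must then survive in most isolates to enter a filtered alignment. The resulting losses shorten branches and weaken the temporal signal, which no clock model can repair.

1. Run `ska cov` at k=31 across your depth range, including the bottom end. It models counts as w·Poisson(1) + (1−w)·Poisson(c), with w the error fraction and c the true k-mer coverage.

2. Look at each fitted histogram. The proposed cutoff is the first count where real k-mers outweigh errors. With shallow reads, the trough is a more sensitive option.

3. Return to the reads and run `ska build` with the chosen `--min-count`. It will probably be 3, and this change matters most.

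4. Use `ska nk` to compare totals with the expected genome size, a little under three million bases. Investigate low totals for dropout and high totals for errors or contamination.

5. Regenerate the distances and alignment, review missing sites for each pair, and repeat at adjacent thresholds.

6. Account for recombination, build a tree, and check that root-to-tip distance increases with sampling date. If it does, fit the clock and see whether the ancestor's date relative to the merger holds across thresholds. If that answer is unstable, obtain more reads or cross-check with mapping or assemblies.

Do not simply scale up the old branch lengths. The expected losses rest on simulation and may differ in your collection, so rebuilding is how you find out. Publish the depth and threshold, and allow for about 10% missed SNPs and an occasional false one. Variants in repeats or within 15 bases of each other will not be rescued by tuning.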